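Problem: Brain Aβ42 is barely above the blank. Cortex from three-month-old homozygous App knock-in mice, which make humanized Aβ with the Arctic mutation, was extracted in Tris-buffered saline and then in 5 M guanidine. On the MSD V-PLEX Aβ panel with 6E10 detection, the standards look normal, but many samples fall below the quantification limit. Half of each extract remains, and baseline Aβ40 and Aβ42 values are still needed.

Cause: Young brains contain little amyloid, so kit sensitivity decides whether they can be measured. That sensitivity depends on background, epitope accessibility and the peptide forms present, as well as on affinity.

Remedy: Try the 4G8 version. It is easily dismissed because the Arctic substitution lies in its epitope and spares that of 6E10, yet it is reportedly the more sensitive kit in such tissue. The evidence is thin, so confirm the choice yourself.

1. Run both kits on identical pooled extracts, titrating from undiluted soluble extract and from guanidine extract at 1:20.
2. Match the guanidine in the standards, which means 250 mM at 1:20.
3. For Aβ40 and Aβ42 separately, choose the kit that remains quantifiable at the greatest dilution with acceptable linearity and spike recovery.

Caution: Even if 4G8 wins, it may under-read mutant peptide. Report Aβ42/Aβ40 beside the concentrations, since a detection factor shared by both peptides cancels. Calibrate with matching synthetic peptides before comparing absolute amounts between genotypes.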